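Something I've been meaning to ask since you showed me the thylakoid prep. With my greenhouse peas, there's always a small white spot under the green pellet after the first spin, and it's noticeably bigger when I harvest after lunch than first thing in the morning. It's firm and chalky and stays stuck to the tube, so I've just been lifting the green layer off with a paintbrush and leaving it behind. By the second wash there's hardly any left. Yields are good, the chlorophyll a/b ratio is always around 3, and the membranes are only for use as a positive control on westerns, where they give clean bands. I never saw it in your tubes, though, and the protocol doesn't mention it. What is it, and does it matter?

It's almost certainly starch, and it doesn't matter for what you're doing. Peas store starch as grains inside their chloroplasts during the day and use it up overnight, which is why the spot is bigger after lunch. The grains are released when chloroplasts break and, being much denser than membranes, pack into a firm white layer at the bottom of the tube. Leaves picked early, grown in lower light or kept in the dark beforehand often have too little to see, which would explain its absence from my tubes.

Lifting the green layer off with a paintbrush and leaving the white behind is the standard way to deal with it. With good yields, a chlorophyll a/b ratio around 3 and clean bands, you have no reason to change anything. If you ever want less of it, harvest first thing or put the plants in a dark cupboard the night before. That is mainly worthwhile when you need intact chloroplasts, because large grains can rupture the envelope during spinning.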